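When does a low count mean that less is there? I've been reading about the original nCounter human microRNA panel, which can miss miR-124 even in induced neurons where it is the commonest microRNA. Nobody knows why. It takes another method, quantitative PCR, to see it.

Then there are draft bacterial genomes built from short unpaired reads. They can look almost complete while lacking many transfer RNA genes, because those sit in repeats too long for a read to span. Extra depth doesn't help.

The mechanisms needn't be alike, but each method has particular sequences that it reliably loses.

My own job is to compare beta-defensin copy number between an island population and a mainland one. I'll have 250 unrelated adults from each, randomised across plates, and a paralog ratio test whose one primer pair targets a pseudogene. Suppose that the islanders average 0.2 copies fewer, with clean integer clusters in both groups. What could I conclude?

I'd be reading abundance through a single filter, and groups can differ in how much gets through it. My equivalent of the missing microRNA or transfer RNA gene is a copy with a variant under a primer. Pseudogenes readily harbour these, and one can erase a whole copy without loosening the clusters. Unlike the assembly losses, these vary between people. If 30% of islanders carried one, against 10% of mainlanders, that would explain my entire difference.

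So I could claim only fewer amplifiable copies. I'll head the column “Copies detected by single-locus PRT”, treat three as “4 not excluded”, and adjust nobody upward. Before claiming a population difference, I'll retype both groups with multi-site ligation probes. A real difference should persist there.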